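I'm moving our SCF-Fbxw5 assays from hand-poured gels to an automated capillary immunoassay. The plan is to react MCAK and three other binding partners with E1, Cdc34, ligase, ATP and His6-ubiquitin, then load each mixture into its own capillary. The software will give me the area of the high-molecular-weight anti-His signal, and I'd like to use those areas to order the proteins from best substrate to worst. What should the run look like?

Each peak area begins in the reaction tube, where the enzymes attach ubiquitin for a fixed time. The instrument then separates the products by size and reports how much antibody binds. Anything that slows the reaction can shrink the area, however precise the detector is.

Your mixture contains just such an ingredient. SCF-Fbxw5 modifies MCAK weakly with His6-ubiquitin and far more quickly with untagged ubiquitin, whether the E2 is Cdc34 or UbcH5b. MCAK could therefore land too low in your order. Your other three proteins may or may not be affected, so a common correction factor won't do.

1. Replace the tagged stock with 75 µM untagged ubiquitin.
2. Add 0.2 µM substrate, 170 nM E1, 0.25 µM Cdc34 and 0.05 µM neddylated ligase. Give each substrate a ligase-free control.
3. Incubate with ATP at 30°C for 15 minutes, quenching earlier aliquots too so that you catch the rising phase.
4. Detect with antibodies against the substrates, at loadings within the instrument's linear range.
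5. Divide the modified area by the total substrate area, subtract the control fraction, and compare these estimates at a shared time before any plateau.

If your workflow needs a tag, 75 µM Flag-ubiquitin works well for MCAK with Cdc34. Check it against untagged ubiquitin on the other proteins before relying on it.

To qualify the His6 stock for any of these reactions, run equal concentrations of both forms on each weak substrate and a strong one, with one E2, matched early times and ligase-free controls. Slowing confined to some proteins means the order must come from untagged reactions. Slowing throughout calls for untagged ubiquitin or a validated fresh stock. If nothing slows, that stock can stay for those reactions.

With MCAK in the panel, build the capillary method around untagged ubiquitin and substrate detection from the first run.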